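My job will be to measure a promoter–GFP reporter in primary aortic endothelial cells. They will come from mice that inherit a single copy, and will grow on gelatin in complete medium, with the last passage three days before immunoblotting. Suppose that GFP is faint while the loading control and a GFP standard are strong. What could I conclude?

A weak transgene in primary endothelium makes me ask whether the cells are reacting to how they were prepared. After plasmid lipofection, they probably detect DNA in the cytosol and suppress its expression, which is why the TBK1/IKKε inhibitor MRT67307 is used then.

That explanation needs delivered DNA, and I deliver none. This reporter sits in a chromosome and is inherited like any other gene.

I can read the blot normally, without an inhibitor. Loading and detection would be sound, so these cultures would contain little reporter protein. I'd quantify the band against the loading control and report low reporter expression under these culture conditions.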